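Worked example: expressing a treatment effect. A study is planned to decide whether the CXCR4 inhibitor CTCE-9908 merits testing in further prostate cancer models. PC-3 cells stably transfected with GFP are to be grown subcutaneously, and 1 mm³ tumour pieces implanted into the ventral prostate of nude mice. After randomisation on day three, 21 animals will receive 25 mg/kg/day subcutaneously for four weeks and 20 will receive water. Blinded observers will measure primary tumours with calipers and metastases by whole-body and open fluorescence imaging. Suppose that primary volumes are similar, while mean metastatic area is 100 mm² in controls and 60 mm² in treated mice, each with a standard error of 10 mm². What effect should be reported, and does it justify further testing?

The estimated difference is 40 mm², with a standard error of √(10² + 10²), or about 14 mm². This gives a 95% confidence interval of roughly 11 to 69 mm² and a p value near 0.007. The ratio of treated to control means is 0.60, with an approximate interval of 0.4 to 0.9.

One concern is that introducing GFP could have altered CXCR4 expression. Both arms receive the same labelled tumour material before randomisation, so this cannot create a difference between them. It could change the size of the response relative to unlabelled cells, but undermining the decision would require labelling to have created a drug dependence that the parent line lacks. Nothing here suggests that, and further models would test it anyway.

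A second concern is whether imaging errors cancel. Fluorescent area depends on depth, scatter and threshold, and small deposits can be missed. To manufacture a 40% reduction, these errors would have to differ substantially between arms. Similar primary volumes, blinded observers and open imaging make that unlikely, and there is no evident reason for this peptide to dim GFP. Area does not scale linearly with tumour mass, however, so the percentage belongs to area alone.

The effect to report is a 40% reduction in mean fluorescent metastatic area, with a 95% interval of roughly 10% to 60%, and no detected effect on primary volume. This justifies testing in further prostate cancer models, although it does not yet distinguish reduced seeding from slower growth of deposits.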